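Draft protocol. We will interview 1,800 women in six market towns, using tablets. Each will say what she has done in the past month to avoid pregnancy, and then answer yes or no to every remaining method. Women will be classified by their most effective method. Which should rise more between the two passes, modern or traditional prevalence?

Comments. The first pass leaves respondents to decide what counts. People may then omit things that need no daily attention, probably because these don't feel like activities. An old implant fits that description, so the first pass may understate modern use as well as withdrawal and periodic abstinence.

Expect modern prevalence to rise more under your coding. Reported implant and injectable use can even double. Counting every method enlarges the traditional gain, though the modern gain can still rival it. Findings elsewhere are mixed, so test this prediction.

1. Pilot in each town, describing every unmentioned method to every woman.
2. Store the two passes separately.
3. Calculate weighted changes in modern-only, traditional-only and combined use.
4. Add the combined change to the modern-only change. Report the traditional change both without it (your coding) and with it (any-use coding).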